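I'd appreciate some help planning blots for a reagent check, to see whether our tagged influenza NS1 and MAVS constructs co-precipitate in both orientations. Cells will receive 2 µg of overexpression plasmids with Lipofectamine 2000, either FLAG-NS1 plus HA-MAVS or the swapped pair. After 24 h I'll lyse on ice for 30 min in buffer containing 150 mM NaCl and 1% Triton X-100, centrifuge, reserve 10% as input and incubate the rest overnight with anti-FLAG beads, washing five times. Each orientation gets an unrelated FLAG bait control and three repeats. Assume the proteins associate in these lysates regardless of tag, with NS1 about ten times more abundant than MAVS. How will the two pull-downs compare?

Both orientations should give an HA band above the unrelated bait control, but recovery relative to input will be unequal. With FLAG-NS1, the bait is in excess and can bring down a substantial share of HA-MAVS. With FLAG-MAVS, the bait is limiting, so roughly one-to-one binding could recover at most about a tenth of the HA-NS1. If you load all of each sample, that band would at best roughly match your 10% input. The absolute amounts of complex may be similar, provided the beads have enough capacity for all the FLAG-NS1.

Overexpression could drive an association that endogenous MAVS never makes during infection. That would matter if you were claiming a physiological interaction, but you are checking whether these constructs co-precipitate in these lysates, where association is given.

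The straightforward expectation therefore holds. Both pull-downs should be positive, with FLAG-NS1 recovering the larger fraction of its partner and FLAG-MAVS looking weaker against its input.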